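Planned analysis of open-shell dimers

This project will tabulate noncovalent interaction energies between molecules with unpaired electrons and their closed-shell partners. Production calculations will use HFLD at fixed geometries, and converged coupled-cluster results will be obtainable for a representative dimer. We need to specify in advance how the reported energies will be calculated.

Reported values will combine counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energies with dispersion from quasi-restricted orbitals. Using the restricted determinant for both is unnecessary: on average, UHF does better for halobenzene radical cation–water complexes and equally well for small radicals and carbenes.

Dimers and open-shell fragments will have ⟨S²⟩ inspected, because heavy contamination can, on little evidence, leave UHF worst. Whatever those values, the representative dimer will test UHF, restricted open-shell and quasi-restricted totals against CCSD(T). UHF will stand if adequate, a clearly closer reference will replace it, and failure of all three will mean using DLPNO-CCSD(T).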